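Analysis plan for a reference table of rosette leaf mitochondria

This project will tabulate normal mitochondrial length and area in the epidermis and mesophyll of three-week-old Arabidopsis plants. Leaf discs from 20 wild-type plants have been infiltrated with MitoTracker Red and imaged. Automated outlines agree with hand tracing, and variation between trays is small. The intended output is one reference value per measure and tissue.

Reference values will come from unstained plants with a stable matrix reporter, and an outer membrane reporter will confirm the main findings. MitoTracker Red can exaggerate size and elongation. Accurate tracing and uniform trays cannot reveal this when every disc is stained.

We will analyze the two cell layers separately and standardize lighting, since two to four hours of high light elongates epidermal mitochondria while mesophyll mitochondria remain rounded.

Because evidence on the dye's effect is sparse, we will measure it locally. Reporter plants will receive dye or mock infiltration with matched solvent, incubation, rinsing and coverslip time. After identical segmentation of the reporter channel, we will average plant medians and calculate 100 × (stained / mock − 1), with a confidence interval across plants. Channel overlays will check for oversized dye outlines, although agreement cannot exclude true elongation.

Unless the interval excludes a meaningful change to the table, staining will be reduced and retested. Existing values will be listed separately as stained measurements that may overestimate native dimensions.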